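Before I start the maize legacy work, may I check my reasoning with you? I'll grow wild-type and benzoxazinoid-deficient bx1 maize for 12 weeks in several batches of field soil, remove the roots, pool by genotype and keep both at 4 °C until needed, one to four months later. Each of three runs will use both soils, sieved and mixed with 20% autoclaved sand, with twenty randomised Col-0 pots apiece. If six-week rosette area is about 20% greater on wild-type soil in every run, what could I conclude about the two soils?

You could conclude that your wild-type-conditioned soil reproducibly supports more Arabidopsis shoot growth than your bx1-conditioned soil, by about 20% in rosette area at six weeks under these conditions.

The part I pause over is the one to four months in the cold. Soil isn't inert at 4 °C. Microbial activity slows without stopping, some nitrogen mineralises, and residual benzoxazinoid breakdown products can continue to turn over. So could storage be giving you the wrong answer? Both soils sit at the same temperature for the same time, and each run compares them side by side at the same age, so any changes they share won't favour either one. The more plausible risk is that the difference between them fades, in which case you'd see a clear effect in the first run and a weaker one in the last.

But you're supposing about 20% every time. For storage to have created that, the soils would have to diverge within the first month and then hold the same gap for three more, and even that would reflect some difference they carried into the cold room. A legacy that persists through storage is much the simpler explanation. I wouldn't change the plan on that account.

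The rest of the comparison looks fair to me. Both soils get the same sieving and the same proportion of sand, and randomising the pots deals with position effects. Twenty plants per soil should estimate each run's difference reasonably well, and three runs show that it recurs across sowings. I'd analyse log area with soil as the treatment and run as a block, and report the percentage difference with its interval, describing the runs as repeated tests of the two pooled soils.

Go ahead as planned. That result would give you a consistent growth difference between the soils that lasts through the storage period you used.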